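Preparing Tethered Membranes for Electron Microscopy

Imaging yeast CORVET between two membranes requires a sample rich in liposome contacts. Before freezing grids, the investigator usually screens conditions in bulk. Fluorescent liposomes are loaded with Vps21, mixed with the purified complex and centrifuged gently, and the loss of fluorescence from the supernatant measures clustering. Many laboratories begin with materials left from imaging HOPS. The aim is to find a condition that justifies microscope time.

Raise PI3P to 10 mol% when mixing the lipids, and lower PC by the amount added. Formulations inherited from HOPS supply only a tenth to a fifth of this level, and they can leave liposomes largely separate even when CORVET is fully active.

A suitable film contains, per 100 moles of lipid, 10 of long-chain PI3P, 18 of soy PI, 8 of ergosterol, 1 of diacylglycerol and 1 of fluorescent PE. Dilinoleoyl phospholipids supply the balance, with 37.6 of PC, 18 of PE, 4.4 of PS and 2 of PA.

Minimal membranes appeal to microscopists, but abundant PI3P does not make a dilinoleoyl PC/PE bilayer adequate. Nor should palmitoyl-oleoyl lipids be substituted, as the complex appears to need loose packing.

Proceed to grids when the fractional loss of fluorescence clearly exceeds that of buffer-only and Rab-free samples. Successful clustering by HOPS is no substitute for this check. The composition has a slender evidence base and should not be described as optimal or physiological. Repeat the screen whenever vesicle size, Rab density or protein concentration is changed for imaging.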